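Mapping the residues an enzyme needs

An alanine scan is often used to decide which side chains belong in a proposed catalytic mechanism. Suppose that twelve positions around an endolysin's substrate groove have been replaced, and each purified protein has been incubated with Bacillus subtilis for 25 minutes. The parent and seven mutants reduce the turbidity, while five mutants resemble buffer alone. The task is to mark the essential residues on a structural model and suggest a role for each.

The map depends on whether those five proteins are inactive or merely late, and 25 minutes cannot settle that. A weakened endolysin can leave turbidity unchanged for more than an hour and then lyse cells rapidly. Scoring it as zero would write a dispensable residue into the mechanism. Repeat the measurement before assigning roles.

First, suspend cells at an optical density near 0.6 and add every protein at the same concentration, because dilution lengthens the delay. Include enzyme-free cells in each buffer. If the enzyme depends on cysteine, add parallel wells with 10 mM dithiothreitol, remembering that rescue does not prove prior oxidation.

Second, and most importantly, collect at least three hours of readings, continuing until falling curves level off. Read each minute, or faster at first if the parent requires it, and shake briefly every five minutes.

Third, correct for control decay and fit

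OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)].

The curve runs from plateau A1 down to plateau A2, with midpoint t0 and width τ. Give each protein a lag, t0 − 2τ, and a maximal rate, (A1 − A2)/(4τ). Reject fits to unfinished curves. For an immediate decline, take the steepest slope and leave the lag unresolved.

Fourth, examine the uncorrected traces, since correction can create differences in final density. Count survivors against time-matched controls at about one and three hours. The later count alone could make a slow mutant look normal.

Finally, color the structure twice, once by lag and once by rate relative to the parent. A residue whose replacement delays clearing contributes to activity but is not required for lysis. Those whose mutants stay flat remain candidates for essential roles, at the stated dose and duration. Do not assign a chemical step from a lag, because its cause is unproven. Three hours is itself only lightly supported, so follow any decisive flat trace for longer.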